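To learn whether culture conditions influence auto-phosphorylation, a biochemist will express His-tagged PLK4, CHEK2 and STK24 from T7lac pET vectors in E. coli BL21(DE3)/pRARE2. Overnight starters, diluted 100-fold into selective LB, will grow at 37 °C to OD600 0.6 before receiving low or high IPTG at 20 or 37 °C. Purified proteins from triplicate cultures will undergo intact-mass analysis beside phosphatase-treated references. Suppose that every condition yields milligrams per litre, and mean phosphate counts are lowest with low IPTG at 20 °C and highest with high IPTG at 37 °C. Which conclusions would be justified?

Your readout responds to added mass, so the first question is whether anything else could imitate a ladder of 80 Da steps. His-tagged proteins from BL21(DE3) can carry gluconoyl or phosphogluconoyl groups, but these add 178 or 258 Da and can be assigned separately. Salt adducts would not selectively disappear with phosphatase. A ladder that collapses in your treated references is therefore good evidence of covalent phosphate.

If there were no auto-phosphorylation, you would expect almost unmodified protein, because E. coli has little Ser/Thr kinase activity towards such substrates. Host enzymes are an unlikely source of substantial phosphorylation on three kinases capable of modifying themselves. A kinase-dead version would formally establish that, but your comparison doesn't depend on it.

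I also considered kinase made by leaky expression at 37 °C before induction. It would need to be a sizeable share of the purified protein to shift the means. T7lac represses basal expression fairly tightly, the starter is diluted 100-fold, and the biomass at OD600 0.6 is only a fraction of that at harvest. As a rough estimate, a quarter of the final biomass containing a few percent of the induced amount per cell contributes about 1% of the product. With milligrams per litre in every condition, that is unlikely to matter, and a shared starting pool would tend to narrow the differences.

You can conclude that culture conditions influence the auto-phosphorylation of these kinases as recovered, with low IPTG at 20 °C giving the least phosphorylated preparations and high IPTG at 37 °C the most. Use the other two combinations to separate the effects of temperature and inducer, since the extremes alone cannot. The counts don't identify the sites, establish greater catalytic activity, or distinguish faster catalysis from higher intracellular concentration or altered folding. They do justify controlling and reporting expression conditions whenever phosphorylation state matters.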